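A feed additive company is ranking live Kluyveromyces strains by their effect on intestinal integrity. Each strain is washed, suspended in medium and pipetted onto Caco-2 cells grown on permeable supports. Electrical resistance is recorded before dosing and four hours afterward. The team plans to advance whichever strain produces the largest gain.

At four hours, living yeast lie in the current's path. Measured resistance therefore reflects the epithelium plus a nonspecific yeast effect, which lasts about six hours and may come from settling. That effect can outweigh junction opening, and no established correction removes it.

Dye passage provides an independent measure. Dose Lucifer Yellow apically (1 mg/mL) alongside each strain, and follow basal fluorescence, F, hourly for seven hours or longer. Subtracting starting fluorescence and scaling to normal leakage gives 100 × treated [F(t) − F(0)] / control [F(t) − F(0)]. Favor strains reliably below 100, and keep resistance for cell-free preparations.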